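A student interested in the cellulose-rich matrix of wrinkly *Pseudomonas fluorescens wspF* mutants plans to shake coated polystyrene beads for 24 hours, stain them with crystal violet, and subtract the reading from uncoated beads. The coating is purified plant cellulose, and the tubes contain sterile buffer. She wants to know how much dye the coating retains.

**When is it unsafe to assign a bead's stain to one source?**

It is unsafe when a supposedly pure culture is mixed. Bench observation of one wrinkly *wspF* clone shows that shaken cultures can also yield smooth colonies, and the dye stains the whole population.

**Could that affect these beads?**

No. With purified cellulose in sterile buffer, there are no cells to mutate and no bacterial stock to bring in smooth cells.

**What should she report?**

She should subtract the uncoated blank and report the difference as dye retained by the coating.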